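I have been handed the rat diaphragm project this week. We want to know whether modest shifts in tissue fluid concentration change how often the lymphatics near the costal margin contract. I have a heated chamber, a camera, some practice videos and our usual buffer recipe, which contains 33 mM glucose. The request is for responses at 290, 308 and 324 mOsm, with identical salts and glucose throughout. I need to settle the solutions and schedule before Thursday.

My first thought is to replace some glucose with whichever sugar alcohol we have, but that choice matters most. At unchanged osmolarity, sorbitol costs this tissue about a fifth of its frequency at half replacement and about half at full replacement, within ten minutes. Its dose would rise with osmolarity, and dividing by baseline could not separate the two. I will use mannitol. Removing NaCl is also out, because that can nearly stop contractions.

First, I need to compare frequency at our glucose level and about 5 mM. High glucose suppresses mouse popliteal lymphatics, so I want to confirm that ours is non-suppressive.

If it is, I will mix one base containing 119 mM NaCl, 5 mM KCl, 25 mM HEPES, 2 mM CaCl₂, 2 mM MgCl₂ and 16.5 mM glucose at pH 7.4. Adding 1, 16.5 or 33 mM mannitol should give my three targets, which I will confirm by osmometer. Lower glucose would need separate validation.

Mannitol is not proven fully inert, so I must test the swap at constant osmolarity. I will record 5 minutes in glucose-only buffer at 37°C, then 20 minutes in the mannitol control, alongside vessels left in glucose-only buffer. The period of agreement is my window, probably about 20 minutes.

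Equilibrating in mannitol could spend that entire allowance. I will therefore equilibrate in non-suppressive, glucose-only buffer, record 5 minutes in the mannitol control, and give each specimen one test solution for up to 15 minutes.

Finally, I will count contractions every minute and compare them with baseline and time-matched mannitol controls. At 290 mOsm, I expect a peak near 5 minutes and a dip below baseline by about 14, so I will report both. At 324 mOsm, I expect marked slowing, but labs differ for unknown reasons, so my own fixed-glucose recordings must decide.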